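A PET researcher who sees radioactivity in bone would ordinarily assume that the injected, labelled cells had settled there. But dying cells release their metal label, and bone collects it. The scan therefore exaggerates how many cells arrived.

An immunologist may trap single cells in tiny open particles to catch their antibody. During loading, antibody from other cells floats in and sticks, so non-secretors score positive. In both cases, the evidence stays detectable apart from its source.

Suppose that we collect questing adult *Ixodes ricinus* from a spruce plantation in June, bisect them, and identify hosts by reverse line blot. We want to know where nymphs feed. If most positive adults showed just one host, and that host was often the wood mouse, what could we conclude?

The parts correspond as follows.

| Case | Signal | Credited to | Other source |
|---|---|---|---|
| PET | Metal | Cells in bone | Dead cells |
| Particles | Antibody | Resident cell | Neighbours |
| Ticks | Mouse DNA | Nymphal meal | Larval meal |

We risk overstating how many nymphs mice feed, and no blocker can be given to a wild tick beforehand.

We could conclude only that mice fed these ticks at some immature stage. Larval DNA can outlast two molts while the nymphal meal goes undetected, so one host is no assurance, and two may both be real. Report "stage unresolved". Laboratories differ over this carryover, so check any nymphal claim against the stages actually attached to trapped mice and other hosts.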